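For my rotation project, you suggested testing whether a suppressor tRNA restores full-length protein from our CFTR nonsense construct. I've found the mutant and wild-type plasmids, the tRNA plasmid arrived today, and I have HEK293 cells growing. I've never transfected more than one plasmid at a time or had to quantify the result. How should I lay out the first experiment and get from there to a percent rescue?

Start with a western blot comparing four conditions: mutant plus empty vector, mutant plus suppressor, wild type plus empty vector, and wild type plus suppressor. Add an untransfected well, and check that the tRNA matches your stop codon.

Co-transfection just means mixing the plasmids before adding lipid. In six-well plates at 70 to 80% confluence, use 1 µg CFTR plasmid and 1.5 µg tRNA plasmid or empty vector per well, with Lipofectamine 3000 or your lab's usual reagent.

At 48 hours, lyse in cold RIPA with protease inhibitors. Warm samples in loading buffer at 37°C for 15 minutes, because boiling aggregates CFTR. Run 30 µg on a 6 to 7.5% gel, including wild-type lysate at 50, 25, 10 and 5% as a standard curve. Stain for total protein, then probe with an antibody recognizing a region downstream of the stop. Expect immature band B near 150 kDa and mature band C around 170 to 180 kDa.

Normalize band C to total protein, since the tRNA could affect a co-transfected reporter. Percent rescue is 100 × (mutant with suppressor minus mutant with empty vector) / wild type with empty vector. Wild type plus suppressor reveals any general effect on expression.

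Once it works, run three independent transfections. If you see no rescue, test the tRNA on a GFP reporter carrying the same stop codon.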